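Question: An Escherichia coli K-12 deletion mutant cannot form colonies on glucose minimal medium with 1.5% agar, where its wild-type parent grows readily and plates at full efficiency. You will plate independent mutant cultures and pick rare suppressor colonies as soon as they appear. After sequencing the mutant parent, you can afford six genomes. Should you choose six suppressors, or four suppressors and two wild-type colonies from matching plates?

Model answer: Repeated hits will be used to identify a selected gene, so we must ask what is being selected. Recurrence can mislead when an assay also lets improved versions of normal cells overtake the rest. Days of spreading through soft agar, for example, can select mutations even in wild type, and its edge isolates then need sequencing too.

Here, however, essentially every wild-type cell forms a colony, and prompt picking leaves little opportunity for a variant to take over. Those two genomes would almost certainly just repeat the wild-type sequence. A mutant cell yields a colony only by overcoming its defect.

Choose six suppressors, one per culture. Subtract the parent's variants, and take repeatedly affected genes or pathways forward as candidates.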